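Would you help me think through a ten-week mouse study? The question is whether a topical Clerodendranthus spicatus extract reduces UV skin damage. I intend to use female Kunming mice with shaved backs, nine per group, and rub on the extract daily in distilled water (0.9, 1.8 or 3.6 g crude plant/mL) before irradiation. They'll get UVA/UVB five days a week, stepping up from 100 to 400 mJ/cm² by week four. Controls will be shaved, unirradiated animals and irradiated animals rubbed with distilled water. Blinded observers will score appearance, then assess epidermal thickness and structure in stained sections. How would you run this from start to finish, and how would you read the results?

Let's follow what touches the skin. Water and rubbing can alter UV penetration and cause mild irritation, but our irradiated controls receive both. With equal handling and drying time, any remaining difference should be small beside ten weeks of UV injury. Shaving also irritates, so we clip everyone alike, a day before exposure.

The extract does more. At these concentrations, it will leave a brown film containing UV-absorbing phenolics, which could account for much of any benefit. That still counts as reducing damage, but it limits what we can say about mechanism. Its colour could also mask redness and reveal treatment, so we gently wash all groups before scoring and give histology the most weight.

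We randomise 45 mice into five groups, apply a fixed volume to a marked area daily, and allow about 30 minutes for drying while preventing licking. We measure UVA and UVB at back height, rotate positions, and ramp from 100 to 400 mJ/cm² by week four. We score weekly, with stopping rules for burns or ulcers. At week ten, we collect matched sites at a fixed interval after the last exposure and measure interfollicular epidermis in perpendicular H&E sections.

We expect irradiated water controls to show wrinkling, scaling and epidermal thickening. Lower scores and more normal epidermis with extract, especially in a dose-related pattern, would show that it protects when applied before UV. To claim antioxidant or repair activity beyond a sunscreen effect, we would need an absorbance-matched filter control or a group treated after irradiation.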